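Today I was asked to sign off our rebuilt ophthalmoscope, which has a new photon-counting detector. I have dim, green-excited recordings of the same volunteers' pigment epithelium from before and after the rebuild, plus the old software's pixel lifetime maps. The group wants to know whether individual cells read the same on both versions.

I must process both datasets alike, or I could blame the detector for an analysis effect. Cell pooling tends to lengthen mean lifetimes relative to kernels, perhaps by exposing the slow tail. Reports conflict, and brightness and fitting algorithm can matter, so I'll measure that gap within each dataset.

I'll sum each cell's interior decays and fit biexponentials by maximum likelihood, given at least 300 photons. The components will still repeat badly, so cell matching gets judged on phasors: photon-weighted averages of cos(2πft) and sin(2πft), for arrival time t and pulse rate f.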